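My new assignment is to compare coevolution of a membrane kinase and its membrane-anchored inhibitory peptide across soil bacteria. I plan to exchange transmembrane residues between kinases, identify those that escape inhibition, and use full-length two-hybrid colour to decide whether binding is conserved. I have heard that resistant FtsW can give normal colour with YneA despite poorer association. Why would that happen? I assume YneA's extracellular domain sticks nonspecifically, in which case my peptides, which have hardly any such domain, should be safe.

I should separate the effect from my explanation. Two helix substitutions in *B. subtilis* FtsW do weaken association with YneA's transmembrane segment, and overexpressed YneA does lose visible septal recruitment, while the faint full-length colour looks the same. The sticky domain is my speculation. Seeing the defect with the segment alone does not tell me why the whole protein hides it, so I cannot exempt my peptides on that basis. Nor can I assume that they share the problem.

If they do, I would score changing interfaces as conserved. For representative pairs, I will therefore put the substitutions at the native locus and image tagged peptide against a kinase marker, wherever the kinase has a distinguishable location. Induction must match, and blots must show comparable intact fusion.

Then I will look for stable fragments that localize alone, regardless of inhibition, and test them against both kinase versions beside whole peptide and negative controls.

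I will code lost recruitment with weaker fragment binding as impaired association, and leave pairs supported only by matching colour unscored in the coevolution analysis.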